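A fission yeast chromosome can lose its tip to a nuclease, erode back to a repeated sequence, and recombine to gain a new end. Provided that nothing essential is lost, the cell lives, and an assay based on killing calls the enzyme inactive.

A phage can reproduce in a bacterial strain without clearing a plaque, because plaques also require successive infections to spread through agar. The strain is then misfiled as a non-host. Both assays ask for more than the activity under study, and so undercount it.

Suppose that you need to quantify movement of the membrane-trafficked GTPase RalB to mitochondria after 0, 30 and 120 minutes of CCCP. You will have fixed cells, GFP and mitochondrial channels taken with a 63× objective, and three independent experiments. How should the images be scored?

Recruitment corresponds to cutting or reproduction, and pixel overlap to the death or plaque that may never follow. After CCCP, Ral tends to collect in puncta next to mitochondria. Overlap and within-mask intensity can thus flatten your time course, and normalizing to a surrounding ring can invert it.

1. Draw intensity profiles across mitochondria at each time. If peaks are offset, score every condition as follows.
2. Apply median and top-hat filters, and threshold both channels.
3. In a sliding square window, count mitochondrial pixels (m), RalB pixels (p) and pixels in either mask (u).
4. Calculate min(m/p, p/m) × (m + p)/(2u), scoring zero if either channel is absent, and average the nonzero scores.
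5. On pilot controls, try window widths in powers of two from 4 pixels. Fix the size that best separates them before analysing fresh data.
6. Compare experiment means, and test for crowding by comparing puncta-to-mitochondrion distances with those of puncta randomly repositioned in the same region.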